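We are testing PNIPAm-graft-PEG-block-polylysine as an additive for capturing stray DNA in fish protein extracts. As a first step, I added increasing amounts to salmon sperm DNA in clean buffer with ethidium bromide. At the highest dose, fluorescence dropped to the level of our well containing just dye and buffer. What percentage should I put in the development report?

Reporting 100% exclusion could overlook a substantial amount of DNA that still binds dye. Your additive can itself suppress ethidium emission by around a quarter, so signal from exposed DNA may merely lift a darkened well back to the dye-only level. That magnitude is tentative and needs checking in your buffer.

Rerun every dose with and without DNA, treating both wells identically. Divide their difference by the difference between free DNA with dye and dye alone, then multiply by 100. Report this as relative dye accessibility, which does not measure the fraction captured.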